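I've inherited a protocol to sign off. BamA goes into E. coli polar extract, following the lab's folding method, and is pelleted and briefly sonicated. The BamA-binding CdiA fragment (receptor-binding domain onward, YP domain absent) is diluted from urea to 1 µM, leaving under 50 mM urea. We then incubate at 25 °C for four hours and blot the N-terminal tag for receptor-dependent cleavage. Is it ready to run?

Denaturant carryover is the obvious worry, but under 50 mM urea is far too little to unfold BamA.

What bothers me more is that a method has been carried over because the protein is the same, although its job has changed. Conditions get chosen to let one mechanism proceed, often while suppressing side reactions. A different mechanism has no assurance of getting through, and may be among the things suppressed.

In folding, BamA actively helps a substrate into a reluctant bilayer. For CdiA it is apparently just a docking point, with insertion left to CdiA. Whether or not that explains it, polar extract yields no detectable cleavage of this fragment. My lanes with and without BamA would match, and I could wrongly report that BamA is insufficient as a receptor.

It isn't ready, because support for folding doesn't qualify a lipid for CdiA. I'm replacing the extract with DMPC at about 600 lipids per BamA, and using 2.5 µM BamA in the reaction. I won't substitute whatever PC is in the freezer: saturated C10 and C12 work less well, while C16, C18 and unsaturated PCs give nothing detectable. The thinner membrane costs little in specificity, since empty DMPC liposomes cleave roughly a tenth of the fragment and BamA raises that above 70%. I'll add empty liposomes and a receptor-binding mutant, which should both sit near that low background.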